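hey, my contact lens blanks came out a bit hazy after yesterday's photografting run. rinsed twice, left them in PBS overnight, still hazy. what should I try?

My best bet is free polymer that formed during irradiation and is stuck on or in the blanks, which PBS rinses remove poorly. Soak one in 50:50 ethanol and water for a few hours with agitation and a couple of changes, provided your lens material tolerates it. Then step it back through water into PBS and judge it the next day, since swelling can itself cause temporary haze. If it clears, extract the rest that way.

If it doesn't, look at a cut edge under a microscope with side lighting. Haze confined to the surface suggests an overly thick or rough graft, so halve the UV time or monomer concentration next run. Haze throughout suggests monomer soaked in and phase separated as it polymerised, so shorten the presoak and use a solvent that swells the blank less. Both are usually permanent, so those blanks would need remaking.

For the next run, filter the solution, keep the blanks cool and submerged, and try a quarter, half and full exposure. Include one blank with solvent and UV but no monomer, because haze there points to solvent, heat or UV damage. Compare transmittance at 550 nm against an untreated wet blank, and check that the clearest condition still gives you enough graft.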